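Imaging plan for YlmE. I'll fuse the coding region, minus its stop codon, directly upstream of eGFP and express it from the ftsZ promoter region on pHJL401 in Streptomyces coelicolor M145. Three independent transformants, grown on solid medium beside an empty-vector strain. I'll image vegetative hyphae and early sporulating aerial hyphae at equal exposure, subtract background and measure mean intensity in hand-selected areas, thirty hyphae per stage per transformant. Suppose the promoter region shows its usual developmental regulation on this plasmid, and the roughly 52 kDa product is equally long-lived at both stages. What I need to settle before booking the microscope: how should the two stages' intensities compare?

With equal protein lifetimes, the comparison mainly follows synthesis and dilution by growth. The ftsZ promoter region gives modest expression in vegetative hyphae and is strongly upregulated in sporulating aerial hyphae, where many septa must form at once. Those hyphae are also ceasing to extend, which favours accumulation of your fusion.

I considered whether autofluorescence could distort this, since S. coelicolor has some in the green channel and it varies with age and cell type. It could make up a fair share of the weak vegetative signal, but your empty-vector strain measures it at each stage. Subtracting those stage-matched values should leave it mainly affecting the precision of the ratio.

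Variation in pHJL401 copy number, or occasional plasmid loss, could also make individual hyphae brighter or dimmer. To erase the difference, aerial hyphae would need a systematic severalfold drop in gene dosage, and there is no particular reason to expect that. Likewise, eGFP maturation takes roughly tens of minutes, so it may dim the very youngest sporogenic hyphae but is short relative to the hours that sporulation takes.

You should see clearly higher mean intensity in early sporulating aerial hyphae than in vegetative hyphae in all three transformants, perhaps severalfold as a rough estimate. Go ahead and book, and set the common exposure on the aerial hyphae so they do not saturate. The increase will reflect the ftsZ promoter region driving your construct, so describe it as expression of the fusion rather than a measurement of native YlmE abundance.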